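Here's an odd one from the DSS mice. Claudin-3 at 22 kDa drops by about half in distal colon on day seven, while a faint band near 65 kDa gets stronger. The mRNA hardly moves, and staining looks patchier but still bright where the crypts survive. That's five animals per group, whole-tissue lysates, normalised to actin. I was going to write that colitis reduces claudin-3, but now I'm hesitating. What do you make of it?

I'd hold off on that sentence. My best bet is that much of the drop reflects lost epithelium, since claudin-3 is epithelial, while actin also comes from muscle and infiltrating cells. Bright surviving crypts fit that.

1. Test epithelial loss first by reprobing for keratin 8 or EpCAM, with a total protein stain for loading. If claudin-3 holds steady against the epithelial marker, you mainly have fewer cells.

2. Each cell may also contain less protein, through increased turnover. The steady mRNA keeps this possible, and bright staining can hide a twofold fall. If the corrected ratio still drops, confirm it by measuring junctional intensity in intact crypts, blinded and at fixed, unsaturated settings.

3. Some claudin-3 may be running higher or staying in the pellet. Claudins can form SDS-resistant oligomers, and 65 kDa would fit a trimer. Compare aliquots with fresh DTT at room temperature for 30 minutes, 70°C for 10 minutes and 95°C for 5 minutes, alongside pellet extracted in 2% SDS if you kept it. Monomer rising as the upper band fades would support this.

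That said, the 65 kDa band could easily be unrelated, because inflamed colon is rich in albumin (about 66 kDa) and immunoglobulin. Run a secondary-only blot, especially if your primary is a mouse antibody, and see whether the band tracks a strong Ponceau band. Don't count it as claudin-3 unless a second antibody against a different epitope, or ideally knockout tissue, supports that.

Check your raw Ct values too, as residual DSS inhibits RT-qPCR. Lithium chloride precipitation cleans up the RNA, and Epcam or Krt8 makes a useful additional reference.

If it remains ambiguous, blot EDTA-isolated epithelium from the next cohort, including day three or four, before extensive ulceration. For now, you can write: "The 22 kDa claudin-3 band was reduced by about half relative to actin in whole distal colon, with staining retained in surviving crypts."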